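**Handout: Exposure history**

The rotating rod is meant to expose poor coordination by timing how long mice stay aboard. After earlier sessions, however, impaired mutants can last as long as normal animals, possibly because practice lets them compensate.

Similarly, a fly's seizure threshold is sought with shocks of rising voltage. The weak opening shocks can apparently suppress later seizures, possibly by depleting the vesicles that carry nerve signals, so susceptible flies seem resistant.

In both, a familiar challenge achieves less than a new one.

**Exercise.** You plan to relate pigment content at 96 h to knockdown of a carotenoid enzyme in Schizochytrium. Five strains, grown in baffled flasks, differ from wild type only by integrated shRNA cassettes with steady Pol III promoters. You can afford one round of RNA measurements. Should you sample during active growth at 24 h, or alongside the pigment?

**Solution.** The hairpin is the challenge, and hours in culture correspond to earlier sessions or shocks, although no common mechanism is implied. Early sampling would overstate late silencing, making pigment seem to withstand deeper sustained repression than it ever faced.

Sample alongside the pigment. Knockdown in Schizochytrium wanes even with a steady promoter, possibly because there is no RNA-dependent RNA polymerase to amplify it. Use three independent transformants per construct, and calculate knockdown as one minus the ratio of normalised target mRNA to that in the 96 h parent. For planning, borrow the roughly 20% that adding this polymerase restores as a tentative discount: an early 70% suggests 50–58% at harvest.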